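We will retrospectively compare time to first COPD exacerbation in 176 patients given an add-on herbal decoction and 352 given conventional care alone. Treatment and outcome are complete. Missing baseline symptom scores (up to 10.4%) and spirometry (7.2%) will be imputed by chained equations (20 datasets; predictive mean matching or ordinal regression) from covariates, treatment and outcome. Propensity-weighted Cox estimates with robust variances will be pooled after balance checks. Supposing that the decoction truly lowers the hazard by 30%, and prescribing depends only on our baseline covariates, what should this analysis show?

Because prescribing depends only on the baseline covariates, weighting should remove confounding, provided that imputation represents the missing values adequately. If sicker patients skipped spirometry for reasons that the other data cannot predict, some imbalance could remain. However, about 90% or more of each variable is observed, and correlated covariates, treatment and outcome inform the remainder. Imputation would have to be severely wrong, and differently so between groups, to move the estimate much. Including the outcome is appropriate, ideally as the event indicator and cumulative baseline hazard.

The seed and number of imputations matter even less. If as much as 10% of the information about the treatment effect were missing, 20 datasets would leave simulation error of roughly 7% of its standard error, or about 0.01 in the hazard ratio.

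With weights and Cox models fitted within each dataset and log hazard ratios pooled by Rubin's rules, the analysis should show a hazard ratio near 0.70, meaning longer exacerbation-free time with the decoction. Precision depends on the event count. If about half the comparators exacerbate, a rough 95% interval around that estimate would be 0.51 to 0.96, so a particular sample could miss significance despite the real benefit.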